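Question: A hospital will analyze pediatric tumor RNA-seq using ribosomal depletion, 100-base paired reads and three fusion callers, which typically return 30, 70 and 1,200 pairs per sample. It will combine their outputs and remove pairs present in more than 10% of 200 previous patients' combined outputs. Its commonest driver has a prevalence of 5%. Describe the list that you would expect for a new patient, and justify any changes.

Model answer: Three sources of very unequal output are being merged, and each can add to the count unaided. A union of this kind behaves much like its largest member. Its frequencies describe that member's habits more than they describe the population.

Here, over nine tenths of the calls come from the third program. The final list will remain cluttered, because its rare false calls never reach the cutoff. The list may also lack the patient's driver. A fusion truly present in ten previous patients needs false calls in only eleven more to exceed 10%, after which it is removed even if every caller finds it. The tumor could then be wrongly reported as having no driver fusion.

The hospital should record who called each pair, in previous and new patients, and test agreement first. Two of three callers is a sensible start, whereas unanimity would lose real fusions. Only then should it apply the 10% cutoff, counting patients with two supporting callers in one sample. A pair frequent in just one caller should lose that vote and be reviewed on the remaining support. Known pathogenic pairs should be exempt when two callers agree, and listed for review when only one reports them. Finally, the revised table needs local testing on confirmed cases, each omitted from the table in turn, with and without the exemption.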